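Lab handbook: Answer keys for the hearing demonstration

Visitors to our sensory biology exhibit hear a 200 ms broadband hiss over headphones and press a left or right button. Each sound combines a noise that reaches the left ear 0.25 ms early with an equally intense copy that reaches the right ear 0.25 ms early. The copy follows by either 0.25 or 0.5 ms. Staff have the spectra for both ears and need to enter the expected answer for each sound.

1. Compare ear levels across the whole spectrum, because interference creates differences that pull mainly when they agree.
2. Enter "right" for 0.25 ms. The delay equals the interaural time difference, so the right ear is never weaker.
3. Enter "left" for 0.5 ms. Although 500–750 Hz strongly favors the right, level differences alternate across frequency, and the lead usually wins.
4. Keep that answer despite neutral long-term phase. The overlap itself favors the lead, plausibly because listeners emphasize timing while each band's envelope rises.
5. Try both sounds on colleagues, because individuals vary.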